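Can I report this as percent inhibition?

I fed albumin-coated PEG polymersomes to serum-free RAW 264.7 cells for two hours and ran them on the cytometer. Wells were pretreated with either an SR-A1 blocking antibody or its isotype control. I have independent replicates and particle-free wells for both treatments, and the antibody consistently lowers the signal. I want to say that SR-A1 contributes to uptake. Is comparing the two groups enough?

Yes, the direct comparison suits your experiment.

It becomes misleading when the blocker is saturating fucoidan. In serum-free RAW 264.7 cells, that polysaccharide can increase uptake even of protein-free polymersomes, so its effect on coated particles has to be judged against its effect on bare ones. You blocked with an antibody and have an isotype control. Your cells never received fucoidan, so there is no fucoidan enhancement to account for.

Subtract the appropriate particle-free background from each median. For each replicate, calculate percent inhibition = 100 × (1 − antibody signal / isotype signal). Show the individual values with a confidence interval, and run a paired test on the log signals. As with any antibody block, check that the concentration is on the plateau of its titration and that viability is similar between groups.

A reproducible decrease supports your statement that SR-A1 contributes. The remaining signal could reflect other routes or incomplete blocking, so avoid presenting the percentage as the receptor's exact share.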